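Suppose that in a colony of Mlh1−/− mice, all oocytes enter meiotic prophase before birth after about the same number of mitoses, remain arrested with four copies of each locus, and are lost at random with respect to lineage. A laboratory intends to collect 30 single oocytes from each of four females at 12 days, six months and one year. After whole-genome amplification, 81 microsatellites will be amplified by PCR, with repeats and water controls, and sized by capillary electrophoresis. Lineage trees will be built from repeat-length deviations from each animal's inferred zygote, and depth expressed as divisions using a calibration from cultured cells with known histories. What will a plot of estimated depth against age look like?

Microsatellite lengths change mainly through slippage during DNA replication, and without Mlh1 those slips go largely uncorrected. Deviation from the zygote therefore records the divisions in a cell's ancestry. Here, every oocyte completes about the same number before birth, and random loss leaves the depth distribution of the survivors unchanged.

Could months of arrest add mutations that masquerade as divisions? This would require repair synthesis to cross these particular repeats often enough to rival several rounds of whole-genome replication, whereas repair copies only short, scattered patches. Moreover, such an event would affect just one of the four copies, usually leaving the original allele dominant in the trace. Its contribution should be negligible beside the replication errors already present. Amplification and sizing errors add scatter, and any calibration error shifts the scale, but these apply equally at all ages.

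The plot will be essentially flat. Individual oocytes will scatter around a common depth, and the medians per mouse will be about the same at 12 days, six months and one year.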